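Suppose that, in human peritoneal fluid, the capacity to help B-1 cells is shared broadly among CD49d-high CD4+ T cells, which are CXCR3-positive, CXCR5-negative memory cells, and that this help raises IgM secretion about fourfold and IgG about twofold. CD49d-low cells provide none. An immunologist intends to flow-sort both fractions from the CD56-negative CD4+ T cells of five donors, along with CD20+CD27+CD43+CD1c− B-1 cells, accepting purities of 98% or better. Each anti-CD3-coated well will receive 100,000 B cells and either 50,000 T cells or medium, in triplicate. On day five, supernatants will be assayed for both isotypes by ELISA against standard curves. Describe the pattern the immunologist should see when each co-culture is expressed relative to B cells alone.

The ELISA responds to antibody accumulated over five days, so I first ask what could raise it without help from the CD49d-high cells. T cells make no immunoglobulin, and anti-CD3 doesn't stimulate B cells directly. B-1 cells secrete spontaneously, which supplies the baseline, so without help I'd expect ratios near one.

Could follicular helper T cells ride along in the CD49d-high gate and supply the effect? The sort doesn't exclude CXCR5, but this population is CXCR5-negative, whereas follicular helpers are CXCR5-positive and mainly live in lymphoid follicles. At 98% purity, I get at most 1,000 contaminants per well, or one per 100 B cells, and probably only a few would be follicular helpers. They would have to be extraordinarily potent to quadruple total IgM, while also being absent from the CD49d-low fraction. With helper capacity spread broadly among the other 49,000 or so cells, removing those few should change little.

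Setting each donor's B cells alone to one, I therefore expect the CD49d-high co-cultures to give about four for IgM and about two for IgG. The CD49d-low co-cultures should stay near one for both isotypes, with the same pattern across the five donors despite some variation in size.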